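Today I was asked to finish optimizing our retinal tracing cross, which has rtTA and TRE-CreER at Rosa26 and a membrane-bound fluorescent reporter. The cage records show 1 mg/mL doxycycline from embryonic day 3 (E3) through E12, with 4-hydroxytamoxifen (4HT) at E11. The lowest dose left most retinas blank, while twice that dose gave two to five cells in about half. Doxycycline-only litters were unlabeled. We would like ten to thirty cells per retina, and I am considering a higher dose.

Raising 4HT would be futile if the Tet promoter had lost inducibility. That happens in this system when doxycycline begins after about E5, probably because the idle promoter becomes silenced. Our dams started at E3, however, comfortably inside the E2–E4 window. Labeling also rises with dose, so there is CreER available to activate. I can go ahead with the usual titration.

I will leave the doxycycline schedule alone and compare the better dose with two higher ones within our approved range, each as a single intraperitoneal injection at E11. I will use several litters per dose and retain the doxycycline-only controls. Each retina will be scored as blank, sparse (1–50 cells), or denser, with exact counts for the sparse ones and a note of any patches too tangled to trace.

Then I will take the dose with the best usable fraction, p, and collect at least N/p retinas for the N we need. A remaining third or so of blank retinas would be unremarkable and would not make me keep escalating.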